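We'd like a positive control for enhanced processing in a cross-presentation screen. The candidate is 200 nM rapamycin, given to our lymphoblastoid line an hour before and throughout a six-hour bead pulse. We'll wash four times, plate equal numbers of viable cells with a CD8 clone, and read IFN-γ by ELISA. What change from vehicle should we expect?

Most people would worry that slower growth will leave fewer presenting cells, but plating equal viable numbers takes care of that.

My concern is that you rely on drugged cells to relay the result. A compound can push a process one way while pushing the relay the other. Prolonged, high-dose proteasome inhibition, for example, ought to preserve an introduced protein, yet can deplete it because its messenger RNA drops, and nobody knows why.

Your relay runs from B-cell stimulation to T-cell secretion, and the evidence, though narrow, says to expect less IFN-γ. Rapamycin can lower it despite washing, even for peptide needing no processing, while viability, uptake and surface MHC-I appear unchanged. Poorer stimulation and carryover are untested possibilities. You could end up rejecting a working screen because its positive control went down.

Don't count on rapamycin for that role. Pilot it, and any replacement, against vehicle with both beads and minimal peptide, adjusted to similar responses below the plateau. Compare the log fold changes directly, and measure labelled-bead uptake. Accept a compound as enhancing processing only if beads fare better than peptide by more than uptake explains.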